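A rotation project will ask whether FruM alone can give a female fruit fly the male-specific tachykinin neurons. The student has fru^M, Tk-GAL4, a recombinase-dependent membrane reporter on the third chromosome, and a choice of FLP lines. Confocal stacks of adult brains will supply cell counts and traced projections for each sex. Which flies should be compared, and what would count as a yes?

Start with what produces a count. A neuron is scored only if it exists and is labeled brightly enough to see. Males have about five to six of these cells per hemibrain, and normal females have none. A sufficiency test asks whether supplying FruM closes that gap.

It is tempting to reason that one male-splicing allele supplies FruM, so any daughter inheriting it will do. Yet fru^M/+ females have an incomplete labeled set, whereas females with fru^M over the fru^4-40 deficiency match males in number and main projection volumes. Both have one FruM-producing copy, as do +/fru^4-40 males, whose neurons are normal. Copy number therefore cannot predict the count. The cause is unknown, and the missing cells could be absent or merely faint. Either way, the simple cross underestimates FruM.

The design follows from each thing that feeds into the count:

1. Because the second allele matters, recombine fru^4-40 with the third-chromosome reporter and cross that stock to fru^M. Keep any fru^M/+ females as their own group.
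2. Because an insertion at fru is also a fru allele, choose Otd-nls:FLPo, which lies elsewhere. The fru^FLP knock-in acts as a hypomorph, judging only from counts of these cells in males, and substitutes for neither wild type nor a null.
3. Because the alleles could have effects of their own, include +/+, +/fru^4-40 and fru^M/fru^4-40 males, plus females without fru^M.
4. Because detection depends on labeling, use the same tools throughout. Tk-GAL4 is X-linked, and two copies in females against one in males works.
5. Because number does not describe shape, identify cells by position and projections, count per hemibrain, and then register tracings to a standard brain to compare volumes.

Male-level counts and volumes mean yes for this anatomy. They do not guarantee male behavior, and doublesex remains female. Base the answer on the fru^M/fru^4-40 females.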